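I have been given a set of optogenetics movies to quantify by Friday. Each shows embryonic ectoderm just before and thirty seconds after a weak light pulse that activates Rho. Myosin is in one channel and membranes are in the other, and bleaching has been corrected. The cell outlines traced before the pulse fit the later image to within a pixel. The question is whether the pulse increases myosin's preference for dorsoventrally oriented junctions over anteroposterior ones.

My default is the intensity ratio between those two junction classes. Is there any reason to distrust it? There would be if the tissue had been tugged between frames. Bright junctions could then have turned into the dorsoventral class and lifted the ratio with no new myosin, and I would have to measure each cell's polarity amplitude apart from its direction.

But one set of outlines fits both images. Nothing has turned, and each junction stays in its class. Any change in the ratio has to come from intensity, so the default will do.

I'll subtract background, divide mean dorsoventral intensity by mean anteroposterior intensity, and take the change across the pulse for each embryo. I'll report the mean paired change with its confidence interval. I'll also show both class means, so we can see which one moved.

I won't extend the conclusion to recruitment by stretch. Findings on that are inconsistent, and I would need to test it by following myosin density on junctions that really lengthen.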